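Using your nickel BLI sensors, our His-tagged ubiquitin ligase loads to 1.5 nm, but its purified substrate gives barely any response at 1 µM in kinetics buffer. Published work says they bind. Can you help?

My best bet is weak binding or a missing substrate modification, since 1.5 nm is ample loading. First check whether the published substrate was phosphorylated, hydroxylated or otherwise modified, and whether the ligase needed an adaptor. Bacterially expressed substrate usually lacks these modifications.

If those match, titrate to 20–30 µM, subtracting unloaded sensors at each concentration. Remove any His tag from the substrate, and avoid EDTA and DTT. Small, square responses that grow with concentration suggest weak binding, so use a steady-state fit.

If it stays flat, the ligase may be obstructed or inactive, which a known binder would reveal. Try biotinylated substrate on streptavidin sensors with ligase in solution, which also boosts the signal if the substrate is small. Failing that, test binding in solution by fluorescence polarisation.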